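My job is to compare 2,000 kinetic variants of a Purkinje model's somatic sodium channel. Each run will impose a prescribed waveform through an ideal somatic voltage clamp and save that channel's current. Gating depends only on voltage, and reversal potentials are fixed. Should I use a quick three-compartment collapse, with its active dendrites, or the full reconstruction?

Contamination by poorly clamped dendrites is the familiar objection, but I'm saving the somatic channel's own current rather than the electrode's. The collapse does also draw two excitable regions together, which can change how they fire. Running freely, a stubby Purkinje model loses its tonic phase, probably because the soma triggers the dendrites too readily.

My dendrites may well misfire too. To affect the comparison, however, they would have to change this channel's gating or driving force. The clamp dictates somatic voltage, nothing else controls the gates, and the reversal potential can't move. Both models must therefore give the same current for each variant. I'll use the three-compartment version and run all 2,000.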